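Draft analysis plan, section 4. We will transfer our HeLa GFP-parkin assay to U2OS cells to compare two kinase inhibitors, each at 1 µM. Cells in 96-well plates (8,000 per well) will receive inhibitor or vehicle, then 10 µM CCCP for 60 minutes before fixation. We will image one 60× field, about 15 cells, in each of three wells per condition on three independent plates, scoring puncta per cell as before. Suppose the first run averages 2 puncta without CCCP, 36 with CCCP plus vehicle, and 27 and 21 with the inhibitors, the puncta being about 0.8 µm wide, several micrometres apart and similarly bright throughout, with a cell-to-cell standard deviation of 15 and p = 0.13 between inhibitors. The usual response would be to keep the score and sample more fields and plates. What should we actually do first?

Before collecting more, I would ask whether puncta per cell still measures recruitment in U2OS. If damaged mitochondria merged into clumps, a stronger response could give a lower count, but these puncta are small and several micrometres apart. If the inhibitors mainly changed how much parkin each punctum held, counting would miss it, but brightness is similar throughout. The rise from 2 to 36 gives a good window, with both inhibitors inside it. I see no reason to replace the score.

Sampling is thin, though. About 45 cells per condition per plate, with a standard deviation of 15, give a standard error of about 3.2 on each plate's difference between inhibitors, against an observed difference of 6. That is before any well or plate variation, so p = 0.13 is unsurprising if plates were the unit of analysis. More cells should help, although they cannot replace independent plates.

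Do those cells need to come from more 60× fields? That magnification would be justified by crowded or very fine objects, and these are neither. Assuming a typical 20× objective with a numerical aperture of 0.75, GFP resolution is about 0.4 µm, sufficient for well-separated 0.8 µm puncta given pixels of roughly 0.3 µm. On the same camera it covers nine times the area, or about 135 cells per field instead of 15. That would cut the cell-sampling error to about a third with the same number of images. Lower light collection and more background could lose some puncta, but their similar brightness makes a selectively missed dim population less likely.

I would first reimage the existing fixed plates at 20× and keep the puncta score, checking on some of the same cells from each condition that the counts agree with 60×. The inhibitor differences within each plate would then set the size of any confirmatory run. I am fairly confident this will improve precision cheaply, but whether the inhibitors truly differ is still open.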